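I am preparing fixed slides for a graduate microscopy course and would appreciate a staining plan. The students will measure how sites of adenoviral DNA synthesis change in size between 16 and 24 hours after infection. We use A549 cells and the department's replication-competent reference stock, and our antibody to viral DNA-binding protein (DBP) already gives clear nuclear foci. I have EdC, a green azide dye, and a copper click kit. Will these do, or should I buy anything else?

These images arise when cells take up a nucleoside analog, phosphorylate it, and supply it to the polymerase copying viral DNA. The dye later marks wherever the analog was incorporated, so success depends on the host line. In HEK293 and HER911 cells, which are used to complement E1-deleted vectors, EdC gives little viral signal despite replication. There you would buy 5-vinyl-2′-deoxyuridine and the intercalating probe acridine orange–6-methyl-tetrazine. You are using A549 cells, where EdC labels viral DNA well, so your present reagents will do.

1. Seed coverslips and infect them under the conditions that already give clear DBP foci. Include uninfected cells that will receive EdC and infected cells that will not.
2. Add 2.5 µM EdC for the four hours before each endpoint, for example at 12–16, 16–20, and 20–24 hours. Equal pulses keep the slides comparable.
3. End each pulse with 15 minutes in 3% paraformaldehyde. Follow this with 10 minutes in 25 mM ammonium chloride and 5 minutes in 0.5% Triton X-100, rinsing between solutions.
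4. Block the coverslips, then stain DBP using a far-red secondary antibody.
5. Make up the click cocktail just before use and incubate as the kit directs, usually for 30 minutes away from light.
6. Wash thoroughly, add DAPI, and mount.
7. Inspect one set before the class. Uninfected S-phase nuclei should be bright, infected cells without EdC should be dark in the green channel, and labeled infected cells should show green signal at the DBP compartments.

Have the students keep exposure settings constant and take their threshold from the slide without EdC. They can then measure the labeled area associated with DBP in each nucleus and compare the three times. Remind them that EdC also enters cellular DNA, so green signal alone does not identify a site as viral.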